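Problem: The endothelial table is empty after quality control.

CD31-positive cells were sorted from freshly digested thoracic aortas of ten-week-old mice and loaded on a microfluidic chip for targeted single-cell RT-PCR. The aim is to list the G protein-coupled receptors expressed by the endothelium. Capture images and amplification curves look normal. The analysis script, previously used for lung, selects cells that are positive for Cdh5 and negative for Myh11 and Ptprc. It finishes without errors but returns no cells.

Likely cause: The script treats any Myh11 as evidence of smooth muscle. That can work in lung, but aortic endothelial cells may all carry traces that preamplification makes detectable. Deleting the filter is also unsafe, since one or two sorted cells in ten may be contaminants.

Remedy: Judge Myh11 against its level in real muscle.

1. Count the cells lost to each rule in each condition to confirm that Myh11 is responsible.

2. Check that the assays span introns. Genomic DNA in the lysate can otherwise give signal in every cell.

3. Return to the unfiltered data and select chambers showing one cell with both Gapdh and Hprt detected.

4. Compute expression as 2^(LoD − Ct), normally using a detection limit of 24. Enter zero for undetected reactions.

5. Profile some aortic smooth muscle cells and plot their Myh11 next to that of the candidates. Widespread signal far below the muscle level supports this diagnosis. Occasional candidates at muscle level are probably contaminants or doublets.

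6. Try cutoff = (candidate median Ct + muscle median Ct) / 2, accepting it only if it falls in a clear gap. Restore Cdh5-positive cells whose Myh11 Ct is above it or whose Myh11 is undetected. Mark any overlap as ambiguous.

7. Confirm that restored cells generally express Gpr116 and Eltd1 and have little or none of the muscle genes Lgr6 and Mrgprf. Suspect a doublet when both pairs are strong.

8. Leave the Ptprc rule unchanged unless it also shows widespread background.

9. Rebuild the receptor list with the cutoff one or two cycles higher and lower. Question receptors that rise with leftover Myh11. Revisit the thresholds if you add atherosclerotic mice, in which markers of both lineages fall.

Caution: This background is not widely documented, and it could be either transcription or carried-over RNA. On its own, it does not demonstrate doublets or a mesenchymal transition.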